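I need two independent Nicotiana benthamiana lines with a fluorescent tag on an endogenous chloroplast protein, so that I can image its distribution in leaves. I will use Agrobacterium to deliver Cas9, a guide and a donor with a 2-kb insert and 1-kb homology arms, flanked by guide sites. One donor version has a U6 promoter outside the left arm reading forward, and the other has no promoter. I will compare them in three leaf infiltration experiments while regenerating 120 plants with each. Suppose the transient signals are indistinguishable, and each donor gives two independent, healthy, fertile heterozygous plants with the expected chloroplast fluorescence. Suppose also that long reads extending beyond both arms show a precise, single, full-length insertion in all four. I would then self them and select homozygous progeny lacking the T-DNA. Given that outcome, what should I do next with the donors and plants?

Indistinguishable transient signals tell me little about which donor edits better. Infiltrated leaves contain many unintegrated copies, and fluorescence could come from expression of the donor itself if the left arm supplies a promoter or the start of the coding sequence. Two plants out of 120 with each version cannot establish equal efficiency either, since a severalfold difference could hide in such small counts. But I need two usable lines, and ranking the donors would not improve the four candidates I have.

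Could the U6 promoter be producing misleading fluorescence in those plants? It normally drives short polymerase III transcripts, and it lies outside the homology arm, so precise recombination leaves it behind. Reads extending beyond both arms show that this happened, and they also exclude concatemers and partial insertions at the target. The two plants made without U6 show the same chloroplast signal. Whatever that promoter did during delivery, the tagged alleles are now equivalent.

A stray donor copy elsewhere remains possible, because a fragment released by Cas9 could escape a test for the T-DNA backbone. To distort my images, though, it would have to be expressed and inherited, and comparing independent lines would probably expose it. Regenerated plants can also be chimeric, but selfing will reveal whether the allele transmits, and I have two spare candidates.

Healthy heterozygotes do not prove that the fusion works, since an untagged allele remains. Even homozygotes may be supported by a second gene copy in this allotetraploid. I will see their growth and chloroplasts in the next generation anyway, so this gives me no reason to wait.

I will store both donors without further comparison and self all four plants as planned. With one unlinked T-DNA locus, about one seedling in sixteen should be homozygous and free of it, so I will screen roughly a hundred per parent. I am fairly confident that this will yield two independent lines for imaging, and I will keep them regardless of which donor made them.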